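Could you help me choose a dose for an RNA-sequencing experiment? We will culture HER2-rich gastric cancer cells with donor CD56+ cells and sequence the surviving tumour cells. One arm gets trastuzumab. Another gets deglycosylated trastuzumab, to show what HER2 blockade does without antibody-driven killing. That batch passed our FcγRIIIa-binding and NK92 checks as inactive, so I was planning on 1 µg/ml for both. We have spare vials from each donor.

At that dose, your blockade arm could reach about 40% of the parent's lysis. Primary cells are far more sensitive than NK92, and may treat deglycosylated trastuzumab as merely some 200-fold weaker.

Before sequencing, use the spare vials to titrate both antibodies in tenfold steps from 0.0001 to 1,000 ng/ml. Compare each curve with that donor's effectors plus targets without antibody. Choose a dose only where the deglycosylated curve matches this baseline. If that is too little to block HER2, try F(ab')2 fragments and check them the same way.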